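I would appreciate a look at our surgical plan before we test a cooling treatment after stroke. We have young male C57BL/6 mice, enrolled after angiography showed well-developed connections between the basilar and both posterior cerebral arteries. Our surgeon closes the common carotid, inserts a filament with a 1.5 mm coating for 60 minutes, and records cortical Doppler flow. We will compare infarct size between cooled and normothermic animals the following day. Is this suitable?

Yes, you can proceed with your usual surgery. Carotid closure causes trouble when a mouse lacks the basilar connection to its posterior cerebral artery, as about half of unselected C57BL/6 mice do. That artery then relies on the carotid, and closing it can add hippocampal and thalamic damage, roughly doubling the lesion.

Your enrollment angiograms show that every animal has the connection. The posterior territory therefore has its own supply, and you have no reason on this account to adopt the slower operation with an open carotid and a pterygopalatine tie. Keep your short coating, which helps leave the posterior artery's origin clear.

Randomize the mice, close the carotid, and advance the filament until flow falls by more than 80%. Withdraw it at 60 minutes. At 24 hours, have a blinded assessor calculate 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, and compare the groups.

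Laboratories disagree about how much carotid closure affects the posterior territory, so look over the caudal sections during your routine analysis.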